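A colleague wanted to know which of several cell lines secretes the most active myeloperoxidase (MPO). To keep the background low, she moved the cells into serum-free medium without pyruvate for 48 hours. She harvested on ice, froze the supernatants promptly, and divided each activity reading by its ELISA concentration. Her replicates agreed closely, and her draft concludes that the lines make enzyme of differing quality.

The conclusion is premature, because these ratios may measure peroxide damage. Cells and light-exposed medium produce hydrogen peroxide, which irreversibly disables MPO while leaving it detectable by ELISA. Each line suffers differently, and dropping serum and pyruvate probably increased the loss. Chilling the harvest came too late.

She should repeat the conditioning with catalase present, in complete medium shielded from light and replaced daily. Starting near 0.5 µM, she should find one dose that puts every line on its specific activity plateau. Controls should include cultures lacking catalase and untransfected cells receiving it. Harvests need 50 nM catalase and 1 mM PMSF before being cleared and frozen at −80°C.

Because catalase and serum disturb the activity assay, she must capture MPO on antibody-coated wells and wash before adding TMB. With a separate ELISA calibrated against the same purified MPO, she can report 100 × active MPO / total MPO and check that protected samples approach the standard. Only differences that survive saturating catalase would support her draft.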